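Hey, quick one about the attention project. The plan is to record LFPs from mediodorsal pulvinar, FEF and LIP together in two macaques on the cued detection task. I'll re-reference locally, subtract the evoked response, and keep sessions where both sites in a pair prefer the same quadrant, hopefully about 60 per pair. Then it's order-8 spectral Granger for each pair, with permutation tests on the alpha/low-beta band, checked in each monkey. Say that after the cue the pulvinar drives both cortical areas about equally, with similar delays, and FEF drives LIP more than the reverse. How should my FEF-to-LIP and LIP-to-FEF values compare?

Pairwise Granger analysis asks whether one area's past improves prediction of another beyond that area's own past. Because the FEF–LIP model omits the pulvinar, shared pulvinar input can appear as cortical influence. This is most misleading when the input reaches one area earlier, making it seem to drive the other. Here the strengths and delays are similar. Each cortical signal still provides an extra noisy view of the shared drive, so both values may be inflated, but there is little reason for either direction to be favoured. Reversing the ordering would require a bias towards LIP larger than the true FEF advantage, and the stated pulvinar input supplies no such imbalance.

Unequal recording quality is another possibility, since a cleaner signal can appear to drive a noisier one. It would take a substantial, consistent advantage for LIP across sessions and in both monkeys to overturn the result, and nothing described suggests one. Local re-referencing reduces shared reference and volume-conducted signals, while subtracting the evoked response reduces apparent direction arising from different cue latencies.

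Finally, an order-8 model spans only eight samples. At 200 to 250 Hz, that is 32 to 40 ms, enough for typical delays between these areas. At 1 kHz it would be only 8 ms, so the order should be read alongside the sampling rate, but it is an ordinary choice for downsampled field potentials.

The FEF-to-LIP value should therefore exceed the LIP-to-FEF value in the alpha/low-beta band after the cue, with the same ordering expected in each monkey. The reverse value need not be zero, and neither magnitude nor their ratio should be treated as a pure measure of direct cortical influence. Conditioning on the pulvinar in sessions with all three sites aligned would probably reduce both values while preserving the FEF-to-LIP advantage.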